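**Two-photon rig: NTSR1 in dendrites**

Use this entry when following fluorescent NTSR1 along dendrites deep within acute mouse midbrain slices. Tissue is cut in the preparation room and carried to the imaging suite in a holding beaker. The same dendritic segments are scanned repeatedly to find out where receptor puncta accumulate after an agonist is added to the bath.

1. Keep 1 μM SR48692 in the recovery and holding beakers. Without this reversible antagonist, peptide probably freed by cutting can internalize receptors before scanning.
2. Change to drug-free ACSF only on the rig, then scan the baseline, so protection lasts as long as possible.
3. Apply 10 μM PD149163, which works despite carryover. Weaker doses and onset times may be distorted.
4. Rescan every 15 minutes for an hour, subtracting baseline counts because some puncta preexist.
5. Initially, run unprotected slices too, because the benefit remains unmeasured.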